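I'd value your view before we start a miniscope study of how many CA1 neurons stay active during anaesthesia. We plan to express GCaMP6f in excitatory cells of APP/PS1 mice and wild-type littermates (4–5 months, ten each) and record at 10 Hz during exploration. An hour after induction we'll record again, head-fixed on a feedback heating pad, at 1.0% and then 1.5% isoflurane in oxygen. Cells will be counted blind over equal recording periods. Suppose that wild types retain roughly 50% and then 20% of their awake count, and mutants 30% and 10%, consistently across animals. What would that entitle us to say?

Your count depends on calcium transients large enough to detect. GCaMP6f through a miniscope reports bursts much better than isolated spikes, so an uncounted cell may still fire sparsely. That applies to both genotypes. To create your difference artificially, detection would have to lose about 40–50% more of the active cells in mutants, specifically under anaesthesia. Normalising to each animal's awake count removes much of the variation in expression and optics, so this is unlikely if transient amplitudes and noise are comparable. With no genotype effect, you would expect both groups to fall by similar proportions.

I also wondered whether altered breathing or uptake could leave the mutants more deeply anaesthetised. Interpolating roughly, wild types would need about 1.3% isoflurane to reach the 30% retention that mutants show at 1.0%, so mutants would need around a third more effective exposure. After an hour, with temperature controlled and oxygen as the carrier, brain partial pressure should be close to its plateau, and modest ventilation differences should change it little. Such a large discrepancy is improbable in mice of this age. Greater neural sensitivity to the same exposure would be part of your finding. Allow time for equilibration after the step to 1.5%, and log breathing rate.

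Finally, the denominator could differ if mutants explore more and recruit more place cells. They would need roughly 1.7 to 2 times the awake count to explain the result, which would be obvious in your raw counts and tracking.

You would be entitled to say that isoflurane reduces the number of detectably active CA1 excitatory neurons in both genotypes, more so at the higher concentration, and that APP/PS1 mice retain a smaller fraction at both concentrations. Report absolute counts alongside percentages. The result would not establish complete electrical silence or show whether the cause lies within CA1 or in its inputs.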